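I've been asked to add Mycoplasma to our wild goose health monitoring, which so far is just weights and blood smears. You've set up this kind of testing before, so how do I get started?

Start by taking a cloacal swab while each bird is in hand, since goose mycoplasmas mainly live in the cloaca and genital tract, and throat swabs alone can miss most carriers. The gap may vary between populations, so for the first 30 to 50 birds, add a separate throat swab for comparison.

Use synthetic swabs, rotate them gently against the mucosa, and change gloves between birds. Chill them in dry tubes and freeze the same day, ideally at −80 °C. Include a field blank, and check that your permit covers swabbing.

Ask a veterinary laboratory for a genus-level Mycoplasma PCR with an inhibition control and sequencing of positives, because routine poultry tests target other species. Expect mainly M. anserisalpingitidis, and possibly unnamed species. Culture is only worthwhile if you need isolates, and requires transport medium.

Keep the site and season consistent between years. Healthy wild geese often carry mycoplasmas, so a positive alone does not mean disease.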